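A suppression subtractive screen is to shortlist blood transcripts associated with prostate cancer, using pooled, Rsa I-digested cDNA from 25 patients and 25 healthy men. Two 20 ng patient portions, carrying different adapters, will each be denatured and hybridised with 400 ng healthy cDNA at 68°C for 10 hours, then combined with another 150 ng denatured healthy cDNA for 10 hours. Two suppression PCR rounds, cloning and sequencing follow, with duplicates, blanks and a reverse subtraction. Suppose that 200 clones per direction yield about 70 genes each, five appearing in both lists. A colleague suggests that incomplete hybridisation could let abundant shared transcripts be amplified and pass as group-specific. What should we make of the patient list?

Let's follow an abundant shared transcript through the tubes. It meets a twentyfold excess of healthy cDNA, and because hybridisation speeds up with concentration, it is among the first to be captured. Copies that reanneal within one portion carry the same adapter at both ends and are suppressed in PCR. To amplify exponentially, strands must stay single through the first hybridisation, escape fresh driver and pair with the other portion. Some will, so our colleague's mechanism exists.

Could it dominate? If so, the same abundant species, such as globins and ribosomal protein transcripts, should fill both libraries. We instead have about 70 genes each way with only five shared, roughly 7%. That argues strongly against a takeover, especially if those five account for few clones.

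The small overlap says less about rarer background, since two random draws of 70 from roughly a thousand genes would also share about five. Pooling also lets one man's strong expression look like a group difference. Both could account for a fair number of entries, so we can't read the remainder as confirmed, but a shortlist can tolerate that.

We should keep the patient list as a reasonable set of candidates, with no reason to repeat the subtraction over incomplete hybridisation. We set aside the five shared genes, give low priority to any globin or housekeeping clones, and test the remaining 65 or so against the unsubtracted pools. Those that hold up go to RT-qPCR in individual men before we call them cancer-associated.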